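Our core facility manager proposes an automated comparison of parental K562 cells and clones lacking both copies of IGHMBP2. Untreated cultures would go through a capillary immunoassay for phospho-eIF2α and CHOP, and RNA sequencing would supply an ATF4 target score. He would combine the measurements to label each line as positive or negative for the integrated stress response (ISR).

Phospho-eIF2α, CHOP and target transcripts show no detectable increase in these knockouts, even though measures of ATF4 translation are modestly raised. His panel therefore cannot justify a negative label.

I would add flow cytometry of a construct expressing mApple downstream of ATF4's two upstream open reading frames (uORFs), with EGFP on its own promoter. Give all lines DMSO or the ISR inhibitor ISRIB at 500 nM for 24 hours. On four days, scale median mApple/EGFP to that day's parental DMSO value, examining the separate colors too. Also compare IGHMBP2-TagBFP re-expression with TagBFP alone.

Why would the assays disagree? Probably eIF2α is persistently phosphorylated at a level too low for ordinary markers. However, altered reinitiation after the uORFs and reduced GFP translation could raise the ratio without extra phosphorylation. These controls leave the cause unsettled, which limits his wording without changing the experiment.

An EGFP-only shift calls for a uORF-mutant control. Otherwise, he should label an elevated ratio "consistent with a mild ISR" when both ISRIB and re-expression significantly shrink the difference from parental cells.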